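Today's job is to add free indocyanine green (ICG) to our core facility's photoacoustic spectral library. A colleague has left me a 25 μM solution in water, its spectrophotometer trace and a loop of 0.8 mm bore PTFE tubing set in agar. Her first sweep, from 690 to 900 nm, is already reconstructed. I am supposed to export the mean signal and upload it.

I need to see the cross-section first. ICG clings to PTFE and probably aggregates, giving a ring, more even bands and roughly a 20 nm redshift, so that mean could misrepresent free dye.

I will rescan beside copper and nickel sulfate in identical tubing, multiply each spectrum by copper's cuvette absorbance over copper's signal, and check nickel against its cuvette trace. If nickel agrees and only ICG is ringed and shifted, the container is implicated and I will withhold the curve. Evidence for the shift's size is too slim to justify sliding it back.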